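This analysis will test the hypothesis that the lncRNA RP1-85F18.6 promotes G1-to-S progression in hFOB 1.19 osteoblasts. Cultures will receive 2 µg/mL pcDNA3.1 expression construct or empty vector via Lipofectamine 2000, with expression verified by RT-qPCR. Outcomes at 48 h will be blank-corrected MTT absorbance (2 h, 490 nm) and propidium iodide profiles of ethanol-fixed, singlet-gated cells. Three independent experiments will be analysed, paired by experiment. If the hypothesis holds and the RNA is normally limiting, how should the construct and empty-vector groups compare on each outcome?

If this RNA limits the G1-to-S transition, adding more should shorten the average stay in G1, move more cells into DNA synthesis and eventually produce more cells. Forty-eight hours allows for expression and roughly one division, so I would look for a modest effect, diluted by cells that escape transfection.

I first wonder whether transfection stress could obscure it. Lipofectamine and plasmid DNA can reduce viability and slow cycling, but the empty-vector cultures receive the same reagent and DNA dose. To change the answer, the stress would have to differ substantially between plasmids or arrest nearly all the cells. Neither seems likely at this ordinary dose, so it should mostly shift the baseline of both groups.

I also consider that hFOB 1.19 cells carry temperature-sensitive SV40 large T antigen. Near 34 °C it weakens Rb control of G1, while near 39.5 °C the cells largely stop dividing. That could narrow the response, but the premise that the RNA is limiting means there is room to accelerate entry. With subconfluent cultures at the same growth-permissive temperature, I see no reason for the direction to change.

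Finally, MTT measures reducing activity, so a large fall in metabolism per cell could hide extra cells. Nothing here suggests one. Reading dissolved formazan at 490 nm is off its peak but costs both groups the same sensitivity, and RNase-treated propidium iodide profiles provide a readout independent of metabolism.

I therefore expect the construct group to show higher blank-corrected MTT absorbance than its paired empty-vector group, along with a smaller G0/G1 fraction and a larger S fraction. The combined S and G2/M fraction should rise, although G2/M alone may change little. Together, those results would favour increased proliferation over cells merely stalling in S phase.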